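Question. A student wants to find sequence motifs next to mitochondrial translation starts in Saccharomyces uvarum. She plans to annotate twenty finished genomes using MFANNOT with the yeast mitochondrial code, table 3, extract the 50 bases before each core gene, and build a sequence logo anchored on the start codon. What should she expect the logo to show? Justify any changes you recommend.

Model answer. Her measurement depends on boundaries inferred through a setting chosen for translation. Wherever a decoding rule doubles as a rule for beginning, ordinary sequence can be mistaken for a starting signal.

Here the ordinary sequence is AT-rich leader DNA, with its frequent AUA triplets. Many windows will be anchored too far upstream, by differing amounts. Real positional motifs will be blurred, and the logo may falsely suggest that AUA often initiates translation.

This arises because table 3 assigns AUA to methionine and MFANNOT consequently accepts it as a start, although such initiation is not established in yeast mitochondria. She should obtain coordinates with `-g 4`, check for AUG starts, and cut her windows from those positions. To verify the starts against curated proteins, she should join the exons and translate them separately with table 3.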